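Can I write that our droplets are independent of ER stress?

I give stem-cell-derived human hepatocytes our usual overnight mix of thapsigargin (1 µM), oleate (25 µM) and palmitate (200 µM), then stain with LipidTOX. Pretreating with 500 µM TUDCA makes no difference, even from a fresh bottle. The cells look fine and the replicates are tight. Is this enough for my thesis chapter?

Not yet. Your palmitate dose can completely hide a TUDCA effect that would show at 0–50 µM, partly because so much lipid accumulates without thapsigargin. Keep the oleate and repeat at 0, 50, 100 and 200 µM palmitate. At each dose, compare fats alone (F), fats plus thapsigargin (S), and that combination plus TUDCA (R). Include fats plus TUDCA too. Thapsigargin contributes S − F, and TUDCA reverses the fraction (S − R)/(S − F). Base your claim on the lowest dose with a convincing S − F gap, since your line's cutoff may differ.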